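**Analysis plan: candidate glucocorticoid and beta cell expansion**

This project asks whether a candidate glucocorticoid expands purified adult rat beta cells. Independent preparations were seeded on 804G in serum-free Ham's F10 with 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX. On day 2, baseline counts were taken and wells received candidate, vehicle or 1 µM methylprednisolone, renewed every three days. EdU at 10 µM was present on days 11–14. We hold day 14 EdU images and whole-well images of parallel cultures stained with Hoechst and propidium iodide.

**Suitability of the schedule.** Negative glucocorticoid results in this system become ambiguous when the first dose is delayed, since responsiveness can disappear by day 6 without loss of viability. These cultures were first dosed on day 2, within the period when treatment works. Maintained exposure continues to recruit cells for about two weeks, which covers our labeling interval. We will therefore use the ordinary comparison with vehicle, and no repeat with a different start is required.

**Measurements and comparisons.**

1. With treatment identities hidden, we will apply the same segmentation and EdU threshold to all groups within a preparation. The labeling fraction will be EdU-positive nuclei divided by all nuclei scored.
2. We will count Hoechst-positive, propidium iodide-negative cells across each parallel well. Whole-well counting avoids errors from uneven cell distribution.
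3. Each final live count will be divided by the day 2 baseline and, separately, by the day 14 vehicle count. The first ratio measures net growth, and the second measures the effect of treatment.
4. Replicate wells will be averaged within each preparation. Treating preparations as the independent units, we will report paired differences in labeling and log count ratios with 95% confidence intervals.
5. We will confirm that methylprednisolone raised labeling and cell number, for which about 1.5-fold expansion is a reasonable expectation. If it did not, we will review dosing, medium glucose and EdU detection before judging the candidate.

**Decision rules.** Increased labeling together with counts above both references will support proliferation. Increased labeling alone will be described as DNA synthesis without demonstrated expansion. Counts above vehicle but not above baseline may simply reflect better survival.

If the positive control works and the candidate stays close to vehicle with narrow intervals, we will conclude that it has no appreciable proliferative effect at the tested concentration under these conditions. That conclusion will not be extended to human cells, intact islets or animals.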